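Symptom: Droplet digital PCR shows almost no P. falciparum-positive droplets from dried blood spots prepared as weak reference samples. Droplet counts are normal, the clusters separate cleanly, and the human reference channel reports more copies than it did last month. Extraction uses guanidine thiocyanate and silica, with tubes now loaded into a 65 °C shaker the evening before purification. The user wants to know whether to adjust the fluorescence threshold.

Droplet counts reflect only the amplifiable DNA that comes through extraction. During overnight heating in guanidine thiocyanate, low-density parasite DNA can fall thirtyfold or more while the human yield grows. The reference channel then looks reassuring, and no threshold can restore the missing template. Normalising to human copies makes the underestimate worse.

Leave the threshold alone and correct the incubation first.

1. Shake new spots in buffer for one hour at 65 °C, and treat two hours as the upper limit.
2. Purify as soon as lysis ends. When time is short, keep the spots dry until morning.
3. Compare this with your evening procedure on at least three weak spots each, in duplicate wells, keeping all volumes equal.
4. Divide parasite copies per microlitre from the evening procedure by those from the short one. Use this ratio to judge recovery.
5. Extract a weak positive and a blank with every run, and withhold negatives whenever the positive fails.

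The supporting evidence is limited to cultured parasites measured by qPCR, so step 3 is your confirmation for droplets. The cause of the loss remains unknown.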